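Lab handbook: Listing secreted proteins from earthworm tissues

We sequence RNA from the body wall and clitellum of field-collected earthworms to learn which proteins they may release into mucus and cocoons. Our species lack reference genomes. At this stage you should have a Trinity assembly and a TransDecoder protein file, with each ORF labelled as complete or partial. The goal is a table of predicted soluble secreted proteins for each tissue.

Correct the protein starts before filtering. TransDecoder can begin upstream of the real start codon, displacing a signal peptide so that Phobius reads it as a transmembrane helix. Keeping only the initial positives loses these proteins. Steps 3 and 4 matter most.

1. Submit every ORF to Phobius. A 5′-partial ORF may hold an entire protein, and a "complete" one may have the wrong start.
2. Set aside entries that lack a signal peptide but have a helix starting in about the first 70 residues. These may contain displaced signal peptides.
3. Search upstream from the helix to the closest methionine, and remove all residues before it. Searching in this direction preserves the hydrophobic core. Record the cut, or write "unresolved" if there is no methionine.
4. Submit the shortened sequences to Phobius again. Adopt the new start only where a signal peptide is now predicted, because otherwise nothing supports the edit.
5. Check each rescue, since a shortened membrane anchor can pass as a signal peptide. Homologs should begin near the new start, the deleted segment should not be conserved, and a second predictor should confirm the cleavage site. Any mass spectrometry peptides from the deleted segment count against the cut.
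6. Combine the rescues with the initial positives, keeping them flagged so that they can be traced. Only now exclude proteins with remaining helices, which are unlikely to be soluble.
7. Plot the fraction rescued against original helix position. The 70-residue limit is a guess, so extend it if rescues remain frequent there.
8. Report rescued / (rescued + initial positives) to estimate what a single run would have lost.

Error rates for this procedure are not established, so take extra care with candidates that were not preselected by homology. It cannot find signal peptides missing from the assembly or proteins secreted without one. Skip it where starts are already verified.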